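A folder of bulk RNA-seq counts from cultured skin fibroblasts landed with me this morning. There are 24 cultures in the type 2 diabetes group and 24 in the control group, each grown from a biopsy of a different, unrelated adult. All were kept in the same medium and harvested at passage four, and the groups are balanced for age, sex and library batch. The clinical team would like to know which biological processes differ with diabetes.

Counts like these get their variation from two sources, the random sampling of reads and real differences between samples. For a gene with mean μ and dispersion α, that gives a variance of μ + αμ². When replicates are flasks of one line, α can be tiny, and sampling noise matters even for well-expressed genes. Signal-to-noise scores then climb with count, a few abundant genes dominate their sets, and GSEA with shuffled labels reports enrichment that is not there.

My cultures, though, each come from a different person. Unrelated people typically give dispersions around 0.2, so the score levels off by a few tens of reads. The cause of that bias is absent, and 24 per group is plenty for ordinary phenotype permutation. I will proceed as usual.

1. I will remove barely expressed genes and run my routine edgeR quality checks on the raw counts, where I expect dispersions mostly above 0.1.
2. I will normalize by median of ratios and load the expression table, group labels and gene sets into GSEA, making sure the gene identifiers match.
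3. I will keep the default score, (μ1 − μ2)/(σ1 + σ2), which divides the difference in group means by the sum of their standard deviations. Some narrowing of scores among the lowest counts is normal.
4. I will run 1,000 permutations of the diabetes and control labels.
5. I will report sets with a false discovery rate below 0.05, giving their direction and normalized enrichment scores.
6. I will read the leading-edge lists to see which genes carry each result, and cross-check the main findings with camera.

Shuffling whole donors also preserves the correlations among genes. Permuting gene sets would discard those and inflate significance, so I have no reason to switch.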